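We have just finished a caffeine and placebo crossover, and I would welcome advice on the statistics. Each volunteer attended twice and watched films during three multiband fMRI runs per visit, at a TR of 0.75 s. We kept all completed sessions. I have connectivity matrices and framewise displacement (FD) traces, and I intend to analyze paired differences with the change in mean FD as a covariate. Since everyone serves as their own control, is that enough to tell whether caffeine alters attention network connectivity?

Your treatment could itself change the way people move. Drowsy volunteers on placebo may nod slowly and startle, whereas after caffeine they may jitter steadily. Pairing cancels only habits shared by both visits, and the change in mean FD could be zero while the character of the motion changes considerably. That change can carry through to connectivity.

Start by extracting twelve numbers from every trace. Seven describe its distribution: the mean, median, standard deviation, skewness, log maximum, and a fitted gamma's shape and log scale. Three are Hurst estimates of persistence, which MATLAB's wfbmesti derives from second differences, their wavelet counterpart and the slope of log wavelet variance.

The last two come from a maximal overlap wavelet transform, in which level j runs from 1/(2^(j+1)·TR) to 1/(2^j·TR) Hz. For your acquisition, divide the variance in levels 4–6 (about 0.01–0.08 Hz) by the total. Then take the log of the variance in levels 1–3 divided by that in level 7 (about 0.005–0.01 Hz).

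Average within each visit, standardize across all visits, and run a single principal component analysis so that both conditions share axes. Covary the caffeine-minus-placebo differences in the first five scores, leaving those differences uncentered so that the intercept estimates the adjusted caffeine effect.

Before trusting that estimate, look for leftover motion. Use partial least squares to predict the residual connectivity differences from the twelve feature differences, permuting across volunteers. While prediction beats chance, add another component and repeat. Five is a provisional figure from comparisons between people, and spectral and Hurst features are noisy in short scans, so your own check matters.

Finally, test whether caffeine shifts any feature or component, and compare loadings between split halves, keeping each person's visits together. Report your planned model next to this one. The fuller model may discard some true drug effect, and it leaves open caffeine's influence on breathing and global signal.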